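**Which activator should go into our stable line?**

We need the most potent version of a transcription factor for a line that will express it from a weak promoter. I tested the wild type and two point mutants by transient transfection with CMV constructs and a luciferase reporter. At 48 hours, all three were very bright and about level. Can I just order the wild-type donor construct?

Rank them again before ordering. Your stable line will make little protein, whereas two days of CMV expression may supply enough for even the weakest version to max out the response. Severalfold differences can vanish that way.

Set up 24-well plates with 100 ng each of activator and reporter per well, and collect roughly 9 hours after the complexes go on. Since low expression is your goal, also run a 24-hour series at 6, 12, 25, 50 and 100 ng of activator, extending it if needed to find the plateau. Fix the reporter amount and balance total DNA with neutral plasmid. Merely halving your present dose may leave everything saturated.

Work out induction over the matching neutral control, then mutant induction over wild-type induction, without averaging across conditions. Nine hours is only a lightly tested starting point, so trust conditions where signals clear background and still grow with time or DNA.

Order the version that leads under those conditions, provided an immunoblot at the same dose and time shows comparable protein levels.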